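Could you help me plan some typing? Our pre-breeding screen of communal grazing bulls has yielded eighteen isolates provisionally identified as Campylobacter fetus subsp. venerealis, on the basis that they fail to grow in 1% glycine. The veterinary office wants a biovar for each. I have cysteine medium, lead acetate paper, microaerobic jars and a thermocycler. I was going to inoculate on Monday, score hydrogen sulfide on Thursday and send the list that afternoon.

Plan for a Saturday reading as well. On Thursday, about a fifth of any intermedius isolates will still look negative, and your list would wrongly call them biovar venerealis.

1. Confirm the subspecies first, as glycine can mislead and subspecies fetus usually makes H₂S too. Require both nahE and ISCfe1 by PCR, since C. hyointestinalis can carry the latter. Prefer primers for the ISC2 region, which are predicted to detect strains that the 2007 primers miss. If you have the older pair, retest anything positive for nahE alone with ISC2. Notify the office of confirmed infections at once, because both biovars cause disease.

2. On Monday, set up the cysteine cultures with their strips in sealed microaerobic jars at 37 °C. Include uninoculated medium to help expose contamination, and ideally a known strain of each biovar.

3. On Thursday, at 72 hours, assign blackened strips to intermedius. Leave all others pending, including those with heavy growth, and continue microaerobic incubation.

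4. On Saturday, at five days, read them again. Most slow producers will now have blackened the paper, and these are intermedius too.

5. Run the published L-cysteine transporter PCR on whatever remains negative. Expect 714 bp from intermedius and 310 bp from venerealis, whose transporter is partly deleted. If Thursday's deadline is fixed, this PCR can take the place of the wait.

6. List the method and incubation time beside each result. Where the strip is negative but PCR says intermedius, favour PCR and show both. Sequencing can check whether the transporter is complete, although a complete one does not guarantee detectable gas. A Saturday negative without PCR is only presumptive venerealis.

Support for the five-day reading is limited, includes few true venerealis isolates, and does not extend to other media or longer incubation. Keep both readings and compare them with PCR to learn your own miss rate.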